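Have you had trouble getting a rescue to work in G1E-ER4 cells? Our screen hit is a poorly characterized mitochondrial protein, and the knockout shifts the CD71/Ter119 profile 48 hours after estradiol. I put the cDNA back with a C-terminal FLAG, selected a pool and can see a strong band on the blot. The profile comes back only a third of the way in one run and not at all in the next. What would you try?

My first suspect would be uneven expression in the pool, since a strong band can come from a minority of cells, with the tag a close second.

1. Check the pool by intracellular FLAG staining alongside CD71 and Ter119. If only positive cells recover, move to an IRES-GFP vector and sort. If only dim cells recover, you're overexpressing and need a weaker promoter, such as PGK.
2. Test untagged cDNA, because C-terminal FLAG can disrupt a membrane anchor or complex assembly. Avoid an N-terminal tag, which may block import. Confirm that your isoform includes the targeting sequence and that the protein reaches mitochondria.
3. Tighten the induction, since the runs disagree. Match starting density, use one batch of estradiol at 100 nM, and include parental and knockout cells carrying empty vector. Read at 24, 48 and 72 hours, adding benzidine staining because Ter119 shifts can be modest in this line.
4. If Cas9 and the guide are still present, make the cDNA guide-resistant, as in-frame edits could preserve FLAG while destroying function.

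I'd do the FLAG stain now while building the untagged, guide-resistant GFP construct, then compare low, medium and high expressers. If none rescues, test two independent guides in fresh bulk populations, because the phenotype may be clonal or off-target.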